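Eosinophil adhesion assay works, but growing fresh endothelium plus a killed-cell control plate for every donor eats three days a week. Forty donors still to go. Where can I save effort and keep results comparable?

Batch the killed controls first, and keep the test endothelium live, since aldehyde fixation can increase adhesion in some systems.

- Make control plates together with your current killing method. If that is aldehyde fixation, quench with 100 mM glycine and refrigerate sealed in sterile PBS. Even quenched cells may be artificially sticky, so first check against unfixed, azide-treated monolayers confirmed to stay inactive and confluent. Compare stored against fresh controls with three donors, covering your longest storage time, because background can drift.
- Freeze one endothelial lot at one passage in single-use vials, enough for all forty donors plus repeats, and reserve one serum lot.
- Seed once weekly and book three or four donors onto that batch, keeping monolayer age and activation time constant.

Include unstimulated and stimulated wells for every donor, and spread study groups across batches. If stored controls drift, kill a spare plate from each weekly seeding instead. If fixation inflates binding, use fresh azide controls and analyse the earlier controls separately.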